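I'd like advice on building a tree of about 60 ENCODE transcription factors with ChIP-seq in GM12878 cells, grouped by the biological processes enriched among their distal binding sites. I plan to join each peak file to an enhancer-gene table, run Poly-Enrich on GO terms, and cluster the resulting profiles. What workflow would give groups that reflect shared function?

Your tree inherits whatever the enrichment gets wrong, so fix the join first. As planned, it removes peaks absent from the table. Maps recover factors' known functions significantly better than nearest-gene assignment only if those peaks are routed to the nearest gene.

1. Prepare one map for all factors, using DNase and FANTOM5 enhancers from many cell types, with ChIA-PET, FANTOM5 and DNase-correlation links combined.
2. Keep each enhancer at its native size. With 1 kb padding, losses in performance far outnumber gains.
3. For each factor, take peaks over 5 kb from a transcription start site and assign those with links accordingly.
4. Assign all unmatched distal peaks by nearest start site.
5. Run Poly-Enrich against one fixed list of GO terms.
6. Build a factor-by-term matrix of −log10 p-values, made negative for depletion, and cluster it using one minus correlation as the distance.

Read the branches as similar process profiles, since shared nearby genes aren't established shared targets. Start clustering only when every distal peak in every file has a gene.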